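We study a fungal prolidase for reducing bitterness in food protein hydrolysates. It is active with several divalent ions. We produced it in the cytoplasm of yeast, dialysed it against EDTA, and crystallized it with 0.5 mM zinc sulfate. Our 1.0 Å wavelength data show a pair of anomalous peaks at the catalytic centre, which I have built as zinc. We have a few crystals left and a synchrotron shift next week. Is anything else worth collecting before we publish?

Collect an X-ray fluorescence spectrum and two datasets, at 0.98 and 1.305 Å, from one crystal back-soaked in zinc-free solution. Your enzyme may have kept metal from the yeast despite dialysis. I cannot say how likely that is for prolidase, but manganese would also give your present peaks, and refinement would absorb the mismatch into occupancy or B-factors.

Keep Friedel pairs separate and calculate two anomalous difference maps with model phases and matching resolution. Use any sulfur peaks to allow for differing noise. Crossing the zinc edge at 1.283 Å cuts zinc's f″ from about 2.5 to 0.5 electrons, while manganese's climbs from 1.3 to 2.1. A zinc peak should therefore nearly vanish at 1.305 Å, and a partial drop may indicate mixed occupancy.

If a peak grows, consult the spectrum, where manganese appears at 5.90 keV and zinc at 8.64 keV. Iron, cobalt, nickel and copper peaks grow too, so bracket further edges if several are present. Refine the supported element at each site, without assuming that it is the fungus's natural cofactor.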